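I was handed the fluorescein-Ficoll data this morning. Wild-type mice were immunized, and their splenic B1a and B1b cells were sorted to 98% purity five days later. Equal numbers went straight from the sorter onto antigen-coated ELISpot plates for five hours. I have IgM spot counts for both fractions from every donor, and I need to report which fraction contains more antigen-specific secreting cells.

Do my labels still describe the cells that made the antibody? After weeks in lymphocyte-deficient hosts, a B1a graft can contain both subsets, and I would then relate IgM to each recovered count. Labs disagree about that drift, so I would check it in any transfer.

These cells, however, were plated immediately, and five hours gives contaminants no time to take over. I will calculate spots per million plated cells and compare fractions, paired by donor. That tells me which phenotype held more secreting cells on the day of sorting.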